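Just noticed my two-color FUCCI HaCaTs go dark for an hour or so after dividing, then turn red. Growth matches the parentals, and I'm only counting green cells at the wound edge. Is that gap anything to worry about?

No, that gap is normal. The green geminin reporter is destroyed as cells leave mitosis, and the red Cdt1 reporter takes a while to accumulate and mature, so newborn cells are briefly dark. An hour or so is typical, and with growth matching the parentals, your line is behaving as it should.

Your green count is unaffected, because the dark cells are in early G1 and green marks S, G2 and early M. The gap only matters if you later report a percentage, since adding red and green would slightly undercount the total. In that case, get the total from phase contrast or an endpoint Hoechst stain. Otherwise, carry on as you are.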